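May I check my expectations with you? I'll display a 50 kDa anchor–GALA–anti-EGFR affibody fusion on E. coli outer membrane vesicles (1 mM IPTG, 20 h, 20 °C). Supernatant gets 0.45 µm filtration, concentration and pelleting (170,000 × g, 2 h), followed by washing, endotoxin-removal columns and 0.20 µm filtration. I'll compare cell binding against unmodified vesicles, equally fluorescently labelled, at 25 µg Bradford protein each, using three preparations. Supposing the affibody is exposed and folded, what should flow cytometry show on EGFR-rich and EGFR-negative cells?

Let's follow a vesicle. It buds during the cool induction, then gets filtered, pelleted and washed. On the endotoxin column, its lipopolysaccharide surface may stick, so we could lose considerable material. But we dose by recovered protein, and the survivors still carry their anchored affibody, so this mainly costs yield.

Could the fusion have changed its size or shape? Somewhat, which would shift particle number and brightness per particle at 25 µg. However, both preparations pass the same 0.20 µm filter and are equally labelled. To fake targeting, a size difference would have to favour EGFR-rich cells strongly and selectively, whereas altered general stickiness should show on the negative cells too.

Now our vesicle meets a cell. At neutral pH, GALA is charged and largely disordered, becoming membrane-active only in acidic conditions such as endosomes. It should therefore add little surface binding, while the affibody grips EGFR, with multiple copies helping it survive the washes.

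We should see a clear rightward fluorescence shift on EGFR-rich cells with affibody vesicles compared with unmodified ones. On EGFR-negative cells, both should give similar low signals, probably somewhat above unstained cells. Unmodified vesicles are a reasonable control for that comparison.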